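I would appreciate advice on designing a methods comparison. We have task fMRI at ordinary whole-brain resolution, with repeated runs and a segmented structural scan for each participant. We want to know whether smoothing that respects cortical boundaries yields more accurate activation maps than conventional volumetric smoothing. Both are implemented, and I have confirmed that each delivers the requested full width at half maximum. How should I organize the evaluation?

Compare the methods at equal noise reduction, and put both up against no smoothing. Even a verified width only describes spread along the connections a filter can use. Cutting connections leaves fewer voxels to average, especially when voxel size approaches cortical thickness. For an idealized kernel two voxels wide, a single-voxel sheet supplies about a third as many as a full volume. Any score that penalizes blurring can then favor the constrained method merely for being gentler.

1. Set aside independent runs for the reference. Analyze the rest unsmoothed and with each method at several widths, such as 3, 6, 9 and 12 mm.
2. Measure how much each setting averages. Generate repeated realizations of unit-variance white noise and process them on every participant's actual grid and graph, with all resampling included. At each gray matter voxel, take N = 1/output variance across realizations. For weights summing to one, this is 1/Σw².
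3. Pair each constrained setting with a narrower Gaussian having the same median N. This is the decisive control. It comes from theory and is only approximate for spatially correlated noise, so confirm that each pair leaves similar residual variance in the real data.
4. Draw Dice, correlation and absolute error as functions of N. Where the methods fall on one curve, the amount of averaging is explanation enough. Where the constrained method does better at matched N, you have support for an anatomical benefit. Should neither surpass the unsmoothed analysis, say that one harmed agreement less.
5. Report between-run reliability and the gray matter share of active voxels as separate outcomes. Reliability can rise without any gain in accuracy.

True anatomical benefits are probably largest with small voxels, but how much of the apparent advantage comes from weaker smoothing is unsettled. If you omit these controls, claim only better agreement at equal width, possibly owing to weaker effective smoothing.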